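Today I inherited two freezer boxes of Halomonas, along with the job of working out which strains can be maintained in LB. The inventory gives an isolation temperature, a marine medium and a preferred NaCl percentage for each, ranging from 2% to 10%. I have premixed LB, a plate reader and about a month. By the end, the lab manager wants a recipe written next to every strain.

Most people would copy each listed percentage into LB and put any failures down to missing marine minerals. That would leave me with too many special cases, because the salt requirement moves when the base medium changes, often upward in LB. The strains listed at 2–5% are the ones I would most likely misjudge.

So my default is 8% NaCl for everything. My premix already provides 10 g per litre, which means adding 70 g. Adding just 10 g gives my 2% fallback, and I will run both at once to save time.

I will preculture in each, beside the original medium, at the closer of 28 °C and 37 °C. Nothing gets marked negative before day 14. Growers get a confirming passage and replicate curves from OD600 0.05, each with its own medium blank. I will weigh peak density as well as rate, since 8% can give more cells at a similar speed.

Anything failing both gets tried at its listed percentage, and stays in marine medium if that fails too.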